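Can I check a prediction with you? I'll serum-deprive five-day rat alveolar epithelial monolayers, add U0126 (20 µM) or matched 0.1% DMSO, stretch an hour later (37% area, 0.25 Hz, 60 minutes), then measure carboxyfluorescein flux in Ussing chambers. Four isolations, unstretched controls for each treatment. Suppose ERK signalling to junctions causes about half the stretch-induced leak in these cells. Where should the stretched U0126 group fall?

My first expectation is about halfway between the unstretched baseline and the stretched DMSO group. U0126 blocks MEK, and an hour at 20 µM should largely prevent ERK activation, removing the ERK-dependent half of the leak and leaving the rest. If stretch took flux from 1 to 5 in arbitrary units, you'd expect about 3 with the inhibitor.

What could undo that is cell death. Dead or detached cells leave holes that carboxyfluorescein passes through regardless of junctional signalling, so if the drug or solvent changed how many cells died, the group would move. Extra death would push it towards the stretched DMSO value, and protection would pull it towards baseline.

Is either likely to be large here? The DMSO is only 0.1%, which is normally well tolerated, and both groups get it. U0126 is present for just two hours by the end of stretch, which is short for loss of ERK survival signalling to produce much apoptosis in a confluent monolayer, even without serum. Any leak from the drug alone would also appear in your unstretched U0126 control. That leaves an effect on death only during stretch. A 37% area change is substantial, but by five days these cells are type I-like and tolerate stretch much better than freshly plated type II cells. The death that does occur within an hour is mainly from mechanical membrane injury, and both groups receive the same strain. I see no good reason for brief MEK inhibition to alter that enough to move your result appreciably.

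So the halfway prediction holds. Comparing each stretched group with its own unstretched control within each isolation, expect U0126 to leave about half the increase seen with DMSO, with flux still above baseline.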